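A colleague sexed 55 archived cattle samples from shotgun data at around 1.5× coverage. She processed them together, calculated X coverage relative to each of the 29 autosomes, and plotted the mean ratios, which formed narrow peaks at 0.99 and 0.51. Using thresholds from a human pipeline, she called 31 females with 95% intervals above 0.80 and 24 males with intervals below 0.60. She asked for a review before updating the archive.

The calls can stand. The thing to check when human thresholds are applied to livestock is whether the ratios lie where those thresholds assume. With some imperfect references, both sexes come out low. On the sheep assembly Oar_v4.0, females fall at about three quarters of the expected value and are left as a tight undetermined group. In that situation, new cutoffs must be placed between the observed clusters.

Her peaks are at 0.99 and 0.51, essentially the values expected for two X chromosomes and one. The conventional thresholds fall comfortably in the gap, both sexes are represented, and all 55 samples received a call. Recalibration would add nothing.

She was also right to apply the thresholds to the full interval, the mean ratio plus or minus 1.96 standard errors, since this keeps noisy samples from being assigned too confidently. She should make the routine comparison with any surviving sex records, save the plot with the reference version and filter settings, and update the archive as planned.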